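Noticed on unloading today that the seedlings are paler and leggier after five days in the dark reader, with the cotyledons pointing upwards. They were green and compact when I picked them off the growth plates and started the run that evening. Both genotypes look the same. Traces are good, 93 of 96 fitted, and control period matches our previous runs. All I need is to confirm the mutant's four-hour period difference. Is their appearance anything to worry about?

No, that is how light-grown seedlings normally look after five days in darkness. The hypocotyls and petioles elongate, the cotyledons lift, and the plants pale because chlorophyll is lost and new growth cannot turn green.

With 93 of 96 fitted, a control period matching earlier runs and both genotypes looking alike, there is no reason to repeat the run on account of their appearance. A four-hour difference should be easy to see, so go ahead with the analysis:

- Use the same fitting window for both genotypes, leaving out the first 12 to 24 hours as the plants settle after transfer.
- Make sure the allowed period range comfortably includes the mutant. Around 15 to 35 hours is usually enough.
- Report the period difference with its confidence interval and the number fitted per genotype. A plot of the mean traces should show the peaks drifting about four hours further apart each cycle.

When you write it up, state that period was measured in constant darkness and give the sucrose concentration. If the original four-hour figure came from constant light, the size may differ here, because some period phenotypes depend on light. If it came from the same dark assay and you see it again, you have your confirmation.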